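A loss can be invisible if something else keeps the result the same. That links two things I've read today. Mice with neurological deficits can cling to an inverted grid for a normal time, probably by staying put and anchoring themselves with hind paws and tail. The stopwatch misses their impairment.

And vinculin, an adhesion protein, is fastened shut in two places. A mutant loosened at one still won't condense into droplets with talin, so that fastening looks irrelevant until the other is undone too. Repeating either measurement would only make the misleading answer more precise.

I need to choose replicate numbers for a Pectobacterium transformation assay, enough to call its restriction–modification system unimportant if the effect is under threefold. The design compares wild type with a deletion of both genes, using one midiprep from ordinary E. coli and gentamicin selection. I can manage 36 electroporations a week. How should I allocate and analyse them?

Putting eighteen into each strain would measure total exclusion beautifully, without saying what does the excluding. My counts are the stopwatch, and the endonuclease is one fastening. The other could be a Type IV nuclease that attacks E. coli-methylated DNA. Unlike vinculin's, it may come into action only once the methyltransferase goes. If our strain works that way, I'd get a tight interval around one from two strong barriers.

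I'll therefore add an endonuclease-only mutant, keeping methylation intact. Three recipients, three plasmid sources (E. coli, wild type and full deletion) and four independent replicates make 36. I'll calculate intervals on log efficiencies, and call restriction small only if the endonuclease-only to wild-type ratio sits tightly around one with unprotected plasmid. If the full deletion prefers its own plasmid, week two goes to restoring its methyltransferase, with an empty-vector control, to see whether methylated plasmid then gets in more readily.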